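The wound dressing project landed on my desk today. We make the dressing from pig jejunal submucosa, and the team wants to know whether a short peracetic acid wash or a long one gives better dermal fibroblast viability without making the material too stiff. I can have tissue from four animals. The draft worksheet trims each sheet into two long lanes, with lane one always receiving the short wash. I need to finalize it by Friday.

I should run both wash times on both the smooth and the wrinkled region of every sheet. The regions sit next to each other, so the proposed lanes could turn a comparison of washes into a comparison of textures. With endothelial cells, smooth tissue can be ahead by several tens of viability points after a week, enough to overturn a treatment ranking. The evidence is slim, and I cannot assume that fibroblasts or peracetic acid will behave the same way. Nor can I count on residual DNA, collagen or histology to reveal a mismatch.

My worksheet will start with stripping the serosa and photographing the surface. I will identify the regions by eye, without guessing from the mesenteric edge, and cut along the line where they meet. Thickness and DNA from untreated samples will support the labels.

Next I will divide each region into pieces and let a random number generator assign the wash. Every pig then supplies all four combinations. If production insists on full-width dressings, I will cut across the gut and sample the two textures separately after washing.

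Cultures will run for seven days or longer, because good early attachment need not mean good survival. Tensile specimens will be grouped by region and by whether they run along or around the intestine.

For each outcome, I will compute short minus long for every pig within each region. That gives four differences per region, from which I get a mean and confidence interval. I will quote a single overall effect only if the regions tell the same story.

Finally, smooth minus wrinkled under the same wash will show whether our fibroblasts respond to region at all. I will not borrow an endothelial figure as a correction. Before recommending a wash, I want its advantage to hold across pigs and match how well the cells spread.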